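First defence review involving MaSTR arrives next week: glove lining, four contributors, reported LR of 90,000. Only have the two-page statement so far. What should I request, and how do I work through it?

Request the full case file today: raw data including controls and references, quantitation results, contamination records, and every MaSTR run with its inputs, settings, diagnostics and both Overall and Simple LRs. Add the software version, procedures and internal validation.

Read the electropherograms before the defendant's profile, judging contributor number and artefact edits yourself. Then check the propositions, population data and theta, and whether relatives or known wearers were considered.

Confirm that 90,000 is the Overall LR, checking that version's definitions. The Simple LR, though labelled "sub-source", doesn't hold the defendant to one contributor position across loci, so it runs higher and can falsely support inclusion if contributors are overcounted.

Spend most time on whether the validation covers four-person mixtures at the proportion and template attributed to the defendant. Check convergence and per-locus LRs, then seek a repeat run, plausible alternative contributor numbers and non-contributor tests under each. A few-fold change between runs is normal.

Finally, check the wording. Even a sound 90,000 doesn't establish who wore the glove, when, or how the DNA arrived.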